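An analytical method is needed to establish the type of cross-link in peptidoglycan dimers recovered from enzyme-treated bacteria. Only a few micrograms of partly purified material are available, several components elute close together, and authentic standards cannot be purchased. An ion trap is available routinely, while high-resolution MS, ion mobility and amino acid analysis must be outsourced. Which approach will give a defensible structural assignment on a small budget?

Use LC-MS/MS and MS3 on the ion trap, compare against biological reference material, and outsource only one accurate-mass run. Mass alone cannot distinguish isomeric 4-3 and 3-3 dimers, so the assignment must rest on fragments that locate the bridge.

Reduce the sample with borohydride to collapse anomer pairs, desalt it, and run a shallow acetonitrile gradient in 0.1% formic acid on a capillary C18 column, around 0.2% per minute through the dimers. Inject 50 to 100 ng at a time and reserve half the material. List the fragments unique to each candidate beforehand, then target singly and doubly charged precursors. Require several diagnostic ions that track the same chromatographic peak, since a lone alanine loss is weak evidence.

For sugar-free stems, include candidates lacking L-Ala, since cellular hydrolases or a misannotated enzyme may remove it. A trimmed tetrapeptide has the same formula as an intact tripeptide, so establish residue order before assigning the bridge. Loss of Glu (129.04 Da) with Ala retained supports trimming, while loss of 89.05 Da indicates C-terminal Ala.

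For references, digest walls from strains with published linkages and matching stem chemistry, then compare retention and spectra, ideally by co-injection. An L,D-transpeptidase mutant, where available, adds independent support because its 3-3 dimers should decline or vanish. Check also that your release enzyme does not cleave either linkage.

If ambiguity remains, label the free amino groups and repeat the fragmentation to distinguish donor from acceptor. Ion mobility is worth buying only for inseparable isomers, while routine amino acid analysis would consume material without establishing connectivity. Report any component lacking diagnostic ions by composition only.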